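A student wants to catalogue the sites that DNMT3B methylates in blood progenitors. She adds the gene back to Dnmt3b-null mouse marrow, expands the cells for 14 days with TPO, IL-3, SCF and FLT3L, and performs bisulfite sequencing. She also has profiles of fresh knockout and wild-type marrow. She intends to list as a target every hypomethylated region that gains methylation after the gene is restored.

What would her list get wrong? It would include regions that recover without DNMT3B. These cells retain DNMT3A, which culture probably keeps abundant, so they partly remethylate anyway.

Which comparison should she make? She should subtract day-14 empty-vector methylation from day-14 add-back methylation, and plan replicates for that smaller difference. The drift is thinly documented, so she should pilot it.

Would other genotypes drift too? Dnmt3a R878H/+ cells should, because some enzyme activity survives. Dnmt3a-null cells should stay near their starting level.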